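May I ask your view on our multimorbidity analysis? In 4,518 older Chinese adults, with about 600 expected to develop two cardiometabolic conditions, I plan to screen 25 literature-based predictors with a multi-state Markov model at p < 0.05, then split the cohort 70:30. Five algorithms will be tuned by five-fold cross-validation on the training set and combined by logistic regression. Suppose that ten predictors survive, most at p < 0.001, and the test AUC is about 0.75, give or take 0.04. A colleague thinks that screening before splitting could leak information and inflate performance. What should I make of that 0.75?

Let's put the size of the leak beside the size of the signal. The test participants do help to choose the predictors, so your colleague has identified a real route for optimism. It becomes large when we select from thousands of candidates with few events. We have 25 prespecified candidates and about 600 events, split into roughly 420 for training and 180 for testing.

Now we ask which choices would change if we screened only the training set. A predictor at p = 0.001 has a z statistic of about 3.3. With 70% of the data, we expect that to fall to about 2.8, still comfortably above 1.96. Most of our survivors are stronger than that, so we would probably select nearly the same set. Even if all 15 rejected candidates and a few survivors were pure noise, we would expect only about one chance admission per screen.

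How much could that admission buy us? As a rough calculation, an AUC of 0.75 corresponds to cases and non-cases being separated by 0.95 standard deviations. A borderline predictor at this sample size separates them by about 0.09. Independent contributions add in squares, so we move from 0.950 to about 0.954, or roughly 0.001 in AUC. Even several such predictors, or screening across several transitions, should contribute less than about 0.01. Our sampling uncertainty of 0.04 is much larger, and is about what we would expect from 180 test events. Tuning and combining the algorithms within the training set adds no further leak.

We can therefore take 0.75 as a credible internal estimate of moderate discrimination, plausibly between 0.71 and 0.79. We should state the order of the steps, and moving the screen inside the training set is an easy way to settle the objection, but we should expect essentially the same AUC.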